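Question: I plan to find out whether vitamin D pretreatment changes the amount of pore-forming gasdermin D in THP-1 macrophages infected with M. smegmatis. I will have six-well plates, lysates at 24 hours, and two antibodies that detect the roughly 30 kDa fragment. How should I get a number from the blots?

Best answer: You would be recognising a molecule by apparent size, which different molecules can share. A six-subunit protein, for instance, can leave a sizing column where four subunits are expected and falsely confirm a published structure.

Here, a second gasdermin fragment could swell your count, so a change in it would pass for altered activation. Mycobacteria-infected THP-1 cells can show two bands at 30–32 kDa. Both react with two different antibodies, but only the upper matches the pore-forming fragment.

Make a reference by giving differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run it on the same 12% Bis-Tris gel, far enough to split the pair. Measure only the band aligned with it, and divide by actin.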